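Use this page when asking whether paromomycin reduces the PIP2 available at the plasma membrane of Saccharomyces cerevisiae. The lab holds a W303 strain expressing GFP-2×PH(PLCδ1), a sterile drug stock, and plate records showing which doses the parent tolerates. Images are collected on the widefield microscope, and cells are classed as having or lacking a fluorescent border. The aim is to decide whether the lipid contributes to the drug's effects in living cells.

The customary test is to add drug and watch the border fade, but it can miss an active binder. At normal PIP2 levels the probe may stay in place for hours, probably because it shields the lipid. Lower PIP2 partway before blaming uptake.

1. Match the enzyme to the readout. Use galactose-inducible PI3K p110α, myristoylated for imaging and soluble for growth, with kinase-dead controls. Avoid the CAAX form, which depletes too severely, and kanMX strains, which have aminoglycoside cross-resistance.

2. Grow reporter strains in raffinose, then add 2% galactose for five hours, with and without drug. Adjust induction until active enzyme alone gives intermediate labeling. This matters most, because the signal must be weakened yet able to fall further.

3. Score over 100 cells in each of the four groups, in at least three experiments, setting final numbers from a pilot. Calculate untreated minus treated percent labeled. Sequestration predicts a greater loss with active enzyme.

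4. Tally membrane-associated spots separately. They suggest reorganization but can also appear with a phosphatidylserine probe, so they do not establish specificity.

5. Spot serial dilutions of probe-free strains on glucose and galactose, with and without a tolerated dose. Soluble p110α is harmless alone and should increase sensitivity to a binder. Compare strains within one medium, since galactose can itself increase drug toxicity.

6. Repeat with PLC1 overexpression against empty vector, to consume PIP2 by another route. Also test Calcofluor white or Congo red, where a lack of interaction argues against general wall stress.

7. Check whether the drug reduces Ypk1 T662 phosphorylation induced by two hours of 2 µM myriocin. This gives indirect support through TORC2.

8. Measure total PIP2, because the other assays cannot separate sequestration from depletion.

The procedure rests on neomycin alone, and shielding is inferred. Watch the kinase-dead samples, since a stronger or more permeant binder may displace the probe unaided.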